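A hasty reader, seeing stimulated and control mice perform alike in a maze, might declare memory unaffected. But the light used to drive neurons can reduce even controls without the light-sensitive protein to chance, probably through distraction. No preference remains to be abolished.

A saline injection can similarly blur the tagging of pain-responsive neurons, because handling and puncture activate the same brain region. Waiting about five hours lets that response fade while pain-driven activity persists. In both cases, the control imitates the treatment under some settings only.

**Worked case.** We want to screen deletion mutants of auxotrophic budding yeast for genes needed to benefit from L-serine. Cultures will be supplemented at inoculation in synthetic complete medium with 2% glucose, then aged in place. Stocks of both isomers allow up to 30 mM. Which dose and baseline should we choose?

The tempting baseline is another intervention, whose own effect would be deducted from every score. D-serine corresponds to the light or needle, and could make a responsive mutant look unresponsive. Here the setting to adjust is dose instead of timing.

D-serine extends lifespan at 10–30 mM, less than L-serine, but has no effect at 5 mM. Its action is unexplained, and neither nutritional rescue nor pH at 10 mM reveals it. High doses can also conceal genes: deleting the putative transporter FSF1 blocks the benefit of 5 mM L-serine but leaves strong extension at 30 mM.

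Confirm that only L-serine works at 5 mM in your parent strain, and screen there, giving each mutant both isomers and its own untreated culture. Then repeat all three conditions at 10 and 30 mM, assigning dependence dose by dose.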